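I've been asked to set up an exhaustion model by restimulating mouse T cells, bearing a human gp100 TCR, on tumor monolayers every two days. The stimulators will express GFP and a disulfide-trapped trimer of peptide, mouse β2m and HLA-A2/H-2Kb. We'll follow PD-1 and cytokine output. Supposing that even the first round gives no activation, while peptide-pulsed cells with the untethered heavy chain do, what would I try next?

The thing I'd be taking on trust is that an engineering trick survives a move into a chimeric protein. It needn't. With different domains around it, a ligand can be fastened in place and still not be displayed in a recognizable form.

Here the trick is the trap, and its new surroundings are a human groove, a mouse α3 and mouse β2m. Such a trimer can be completely silent to a proven TCR. Adding rounds might then just give me neglected T cells, whose poor cytokine output I could mistake for exhaustion. Exchanging the trap for Y84A is a poor bet, since that can also fail with mouse β2m. The fault might lie in the β2m or at position 84, and I can't reason my way to which.

So I'd go to the construct with the best support: human β2m, tyrosine left at 84, and H74L in the mature heavy chain. The order is human β2m leader, peptide, a 15-residue glycine-serine linker with the trap's cysteine gone, mature human β2m, a 20-residue linker, and the anchored chimera. H74L may be dispensable, as the changes haven't been separated, and each new epitope needs its own test. Before any serial stimulation, I'd confirm surface human β2m and run a single coculture against this trimer and an irrelevant-peptide twin, reading killing and cytokines, with undiluted supernatant included.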